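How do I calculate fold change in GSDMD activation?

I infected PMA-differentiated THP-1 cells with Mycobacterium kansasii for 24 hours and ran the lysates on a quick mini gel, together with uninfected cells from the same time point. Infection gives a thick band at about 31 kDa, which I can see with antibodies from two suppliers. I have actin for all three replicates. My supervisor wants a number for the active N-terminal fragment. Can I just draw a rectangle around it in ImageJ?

Best answer: Rerun the samples first, because your thick band could be two. THP-1 cells carrying mycobacteria can produce a close GSDMD pair, and only one member lines up with the pore-forming fragment. With equal intensities, your rectangle would give double the proper signal. Both suppliers' antibodies could bind both members, so their agreement only supports the protein being GSDMD.

The lane you are missing is differentiated THP-1 treated with 100 ng/mL LPS for four hours and 20 µM nigericin for a further 30 minutes. Load it next to your samples, 20 µg each, on 12% Bis-Tris. Let the 30 kDa region spread out and avoid saturating the image. If you can't tell which band lines up, mix some control into an infected sample and see which one strengthens.

Draw your rectangle around that band alone. Your fold change is infected band/actin divided by uninfected band/actin. If the uninfected lane is at background, simply report band/actin.

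It will probably be the upper one, though there is too little evidence to skip checking. Don't label the other "inactive," since its activity is unknown.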